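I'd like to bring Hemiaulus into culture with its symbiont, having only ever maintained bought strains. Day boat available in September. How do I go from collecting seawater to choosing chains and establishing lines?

Hand pick chains into nitrogen-free medium on the day you collect, and start dozens, because most will fail.

- Tow a 20 to 35 µm net slowly and briefly in clear offshore water. Dilute the catch, keep it shaded at sea temperature, and collect 20 L for medium.
- Micropipette evenly pigmented chains through three sterile washes into separate wells. Check spare chains for Richelia under green excitation. If they look empty, gently crush some on glass and look for heterocysts with optics that pass red, since the symbiont can fluoresce like the chloroplasts, at least in North Pacific H. hauckii.
- Use nitrogen-free YBC-II with added silicate, or sterile local seawater with f/20 phosphate, silicate, metals and vitamins. Try both.
- Grow near 25 °C at 50 to 100 µmol photons per square metre per second on a 12:12 cycle, unshaken and without antibiotics.

Transfer growing lines every week or two, rechecking symbionts. Keep staggered backups, as lines often die within months.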